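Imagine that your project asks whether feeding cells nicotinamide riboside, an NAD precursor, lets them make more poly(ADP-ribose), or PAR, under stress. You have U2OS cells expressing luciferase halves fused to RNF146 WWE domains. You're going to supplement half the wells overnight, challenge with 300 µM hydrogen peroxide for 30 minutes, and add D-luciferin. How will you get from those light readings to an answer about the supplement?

Your answer depends first on that 300. It sounds sensible to hit the cells hard, but at thirty minutes in U2OS, this sensor gains signal from about 12.5 to 50 micromolar peroxide. Go higher and the signal is suppressed. You would be testing your supplement at six times the upper limit, where the response can look misleadingly small. If the two groups came out alike, you could not conclude that the precursor did nothing.

So begin by finding the uphill part of the curve. You need your sensor line and a partner that differs by one mutation, R163A, in the WWE on the N-terminal luciferase half. That domain cannot bind PAR.

Put 5,000 to 20,000 cells in each well of a 96-well plate, in DMEM with ten percent heat-inactivated fetal bovine serum. Twenty-four hours later, give both lines vehicle, a doubling series of peroxide from about 3 to 400 micromolar, or 500 micromolar methyl methanesulfonate, known as MMS. After thirty minutes, swap in medium with 150 micrograms per milliliter D-luciferin. Wait four minutes, read, and divide treated by vehicle for each line.

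Now look at the shape. A climbing sensor with a level mutant tells you that you are seeing PAR. Does the curve turn over? Then work below its summit. If it never turns, work where it rises. If only MMS gives a response, make that your stress. If nothing does, block PARG, the enzyme that degrades PAR, and check that both halves are expressed.

Only now bring in the nicotinamide riboside. Run both lines with and without it, each with its own vehicle wells. Should the supplement dim both lines similarly, don't call that a loss of PAR. If it increases the sensor's fold response at your chosen dose while the mutant stays level, conclude that it enhances the PAR response.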